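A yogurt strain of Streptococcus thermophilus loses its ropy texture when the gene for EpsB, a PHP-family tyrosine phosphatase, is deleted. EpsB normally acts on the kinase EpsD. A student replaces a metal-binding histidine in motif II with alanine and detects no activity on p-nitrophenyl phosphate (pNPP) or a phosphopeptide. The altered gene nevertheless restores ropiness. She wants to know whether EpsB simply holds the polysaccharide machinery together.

Test the mutant on phosphorylated EpsD before interpreting the rescue.

**1. Why are two negative assays insufficient?**

Both use artificial substrates. A histidine mutant can fail on these yet dephosphorylate its kinase about as fully as wild type during a long incubation. Ropiness could therefore reflect remaining catalysis. Evidence for this mismatch is limited, so check EpsB directly.

**2. How should she check?**

Make an alanine substitution of the motif III catalytic arginine too. Incubate 5 µg of each variant with 5 µg of autophosphorylated kinase in 50 µl at pH 8 with 1 mM manganese chloride for two hours at 37°C. Include wild-type, EDTA, and no-enzyme controls. Immunoblot, then divide each phosphotyrosine-to-kinase ratio by the no-enzyme ratio. An inactive mutant stays near one while wild type falls.

**3. Which result would support a structural role?**

A mutant inactive on EpsD, preferably the arginine variant, must restore ropiness while cellular EpsD stays hyperphosphorylated. If it is folded and normally abundant but fails to rescue, catalysis is probably required.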